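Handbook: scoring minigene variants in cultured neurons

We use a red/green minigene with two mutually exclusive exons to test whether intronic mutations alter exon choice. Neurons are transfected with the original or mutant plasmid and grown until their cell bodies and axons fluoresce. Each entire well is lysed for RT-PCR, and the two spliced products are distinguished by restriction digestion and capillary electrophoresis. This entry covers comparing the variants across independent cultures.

1. Calculate B/(A + B) for each well from the molar amounts of the exon A and exon B products, because this estimates exon use in the minigene RNA.
2. Use these values without a color swap or compartment correction. Those concerns arise when fluorescence is read locally, since terminals and somata can give different ratios. Here, the signal is RNA from whole wells.
3. Keep amplification below saturation and confirm complete digestion, so that peaks represent the products fairly.
4. Compare mutant with original using independent cultures as replicates, since sister wells share a preparation.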